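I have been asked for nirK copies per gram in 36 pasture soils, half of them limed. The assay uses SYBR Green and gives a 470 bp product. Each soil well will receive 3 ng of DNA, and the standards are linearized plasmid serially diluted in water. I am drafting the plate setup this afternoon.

Those standards hold almost no DNA compared with the soils, and the amplicon is long. They could amplify less efficiently and inflate my counts despite a good standard curve. I will add pUC19, checked for primer sites, to the whole master mix at 0.05 ng/µL final. Then I will fit baseline-corrected log10 fluorescence against cycle over four to six exponential cycles in each well. Efficiency is 100 × (10^slope − 1), and standards and soils should agree. Evidence is limited and mixes differ, so I will compare wells without carrier too.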